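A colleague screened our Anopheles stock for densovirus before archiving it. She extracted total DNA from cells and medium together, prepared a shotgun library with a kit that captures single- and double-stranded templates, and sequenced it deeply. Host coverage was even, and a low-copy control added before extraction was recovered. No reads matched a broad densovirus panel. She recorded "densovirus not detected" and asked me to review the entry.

Her entry can stand. An absence of viral reads is misleading when the library is made from small RNAs, because detection then depends on the host processing viral material into short molecules. Some infected mosquito stocks yield essentially none, so even an excellent library of that type leaves the question open until the stock is tested by PCR or RT-PCR.

This library was made from total DNA. Densoviruses have DNA genomes, which enter the preparation whether or not any silencing pathway responds to them. Her kit captures both the single-stranded genome and its double-stranded replication forms, and recovery of the added control shows that scarce templates made it through the workflow. She has therefore looked directly for the virus in our own cells, with a suitable control.

I approved the record without requesting another assay. As with any screen, it should list the passage, sequencing depth, reference panel and control level, so that later users know what the negative covers. The cells can go into the archive as planned.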